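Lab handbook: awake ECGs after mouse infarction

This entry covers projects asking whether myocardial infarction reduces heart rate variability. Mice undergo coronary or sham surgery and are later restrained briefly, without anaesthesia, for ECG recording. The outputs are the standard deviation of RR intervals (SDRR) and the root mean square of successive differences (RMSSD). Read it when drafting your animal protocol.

1. **Pick the strain for its variability under restraint.** This decision matters most. Start with C57BL/6 × 129 F1 hybrids, such as B6129SF1/J, whose values are about three to four times those of C57BL/6 and can drop 60–80% after infarction. The customary C57BL/6 starts so low that large infarcts may go undetected. Avoid pure 129 mice, which are prone to ventricular rupture.

2. **Verify the baseline on our equipment.** The supporting infarction work comes from a single laboratory, and others report mixed outcomes. Before any surgery, acclimatise hybrids and a few C57BL/6 as you intend to later, then record for ten minutes. Continue only if hybrids are severalfold higher.

3. **Confirm an autonomic source.** Record before and ten minutes after intraperitoneal atropine (0.5 mg/kg) plus propranolol (1 mg/kg). Look for the strains to converge. RMSSD roughly halves in either background, so a drop alone does not qualify a strain.

4. **Calculate group sizes cautiously.** Use the pilot's spread and a smaller fall than quoted above, because the effect in purchased hybrids against shams is an extrapolation.

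5. **Allow for about half of infarcted hybrids dying.** Request 2.5 males or two females per survivor, then adjust to our own losses. Include both sexes at three to six months, since sex seems to influence variability much less than background.

6. **Record infarcted and sham animals on days 3, 7, 14 and 28.** On day 1, surgery and buprenorphine confound the trace.

7. **Interpret heart rate carefully.** A chronically infarcted heart beats more slowly on its own, which may conceal increased sympathetic drive.

8. **Do not assume a workaround will rescue C57BL/6.** Habituation is untested, and telemetry can also show no change. For remodelling or arrhythmia endpoints, consider the strain afresh, because this preference may not apply.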